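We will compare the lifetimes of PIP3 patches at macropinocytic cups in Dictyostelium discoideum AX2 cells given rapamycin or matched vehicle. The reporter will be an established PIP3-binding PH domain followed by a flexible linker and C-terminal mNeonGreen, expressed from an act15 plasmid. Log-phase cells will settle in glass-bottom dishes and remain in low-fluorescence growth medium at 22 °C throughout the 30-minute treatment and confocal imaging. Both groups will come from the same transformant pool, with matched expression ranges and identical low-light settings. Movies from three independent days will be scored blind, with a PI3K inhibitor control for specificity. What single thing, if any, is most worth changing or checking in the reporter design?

The reporter must follow the appearance and loss of PIP3 without responding differently to rapamycin for some unrelated reason. The first concern is that a PH domain can compete with endogenous effectors and shield the lipid from phosphatases, altering patch lifetime at high expression. An act15 plasmid does give variable expression, but both groups come from one pool and are compared over matched ranges. Some influence on absolute lifetimes may remain, with little reason to expect it to create a treatment difference.

The fusion itself could disturb binding or promote clustering. However, the domain is established, the flexible linker separates it from the tag, and mNeonGreen is monomeric. Maturation at 22 °C has no bearing on patch kinetics, because patches recruit protein that is already fluorescent. Likewise, any effect of rapamycin on translation should barely change that existing pool within 30 minutes.

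A patch could also seem to end early if its fluorescence were lost. Macropinosomes acidify, but the reporter sits on the cytosolic face and is never exposed to the lumen. Identical low-light settings limit bleaching and light stress in both groups, while exchange with the cytosol replenishes bound reporter. Keeping the cells in growth medium also avoids a shift into starvation signalling during the recording.

Finally, some PIP3-binding domains also recognise PI(3,4)P2, which could prolong the signal after cup closure. The PI3K inhibitor would not distinguish these lipids, since both depend on PI3K. This would matter most for an uncharacterised probe or for measurements on internalised vesicles, whereas the plan uses an established probe at cups.

None of these risks is substantial enough to justify a redesign or an additional check. The experiment should go ahead with the reporter as described.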